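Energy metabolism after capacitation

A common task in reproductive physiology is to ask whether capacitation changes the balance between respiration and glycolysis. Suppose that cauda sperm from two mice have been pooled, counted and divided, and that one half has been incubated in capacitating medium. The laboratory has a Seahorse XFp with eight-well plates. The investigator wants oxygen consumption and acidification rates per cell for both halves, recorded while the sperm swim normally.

Use uncoated wells, each holding about 8 × 10⁶ sperm in 200 µl. The sensors read a temporary 2 µl chamber containing just 1% of a uniform suspension. The million cells customary for tethered sperm would put only 10,000 there, whereas eight million supply 80,000. Although oxygen falls during readings at this density, mixing restores it, and basal rates hold for roughly 50 minutes.

With capacitation complete, dispense 80 µl at 100 × 10⁶/ml into six wells. Spin at 1,300 × g for one minute in each plate orientation. Replace the supernatant with 200 µl of modified Tyrode's medium (pH 7.4, 37°C, NaCl replacing HEPES and bicarbonate), resuspend, and fill two blanks. Equilibrate for 12 minutes, then repeatedly mix for two minutes, wait for one and measure for three. Average cycles three to six, checking that oxygen rebounds.

Finally, mix each well and count 10 µl:

Rate per sperm = measured rate / (sperm per µl × 2 µl).

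A whole-well denominator understates rates about 100-fold, while settling inflates them. This load rests on one strain and instrument model, so titrate it for others.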